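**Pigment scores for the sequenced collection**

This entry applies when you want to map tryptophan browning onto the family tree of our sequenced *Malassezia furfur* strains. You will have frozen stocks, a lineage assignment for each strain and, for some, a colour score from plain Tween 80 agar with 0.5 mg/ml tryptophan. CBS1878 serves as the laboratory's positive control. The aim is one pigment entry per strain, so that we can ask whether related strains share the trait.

1. **Mark as unclassified every strain whose only score is pale on Tween 80 agar.** CBS14141 looks weak on that agar at up to 0.5 mg/ml tryptophan, although it browns dose-dependently on peptone-free modified Dixon (mDixon) or minimal agar. CBS1878 browns on all three and so cannot expose the error. A false low on the tree could be mistaken for loss of the trait.

2. **Use one of the following bases for the whole collection, adding 20 g agar per litre.** A shared base keeps the entries comparable. Peptone-free mDixon needs 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40 and 2 ml glycerol per litre. Ordinary mDixon contains peptone and is a different recipe. Minimal medium needs 15 g glucose, 1 g KH2PO4, 0.5 g KCl, 0.5 g MgSO4, 4 ml Tween 60, 1 ml Tween 20 and 4 g ox bile per litre. Omit ammonium, since in liquid minimal medium it lowers pigment relative to growth.

3. **Grow each strain at 30 °C on 0, 0.1, 0.25 and 0.5 mg/ml L-tryptophan.** The series shows whether colour follows dose.

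4. **Grade colonies and agar on days 4 and 8 against the strain's own zero plate.** This keeps background colour out of the trait.

5. **Audit old scores that you intend to cite.** The share of strains underestimated by Tween 80 agar is not established, so check them individually. Plate equal inocula in parallel on it and peptone-free mDixon, with and without 0.5 mg/ml tryptophan. A strain that browns in response to tryptophan on mDixon but is still pale on Tween 80 agar at day 8 is underrated there.

6. **Name the trait "browning".** Many indoles are colourless, so a claim of low indole production needs a measurement such as liquid chromatography–mass spectrometry of cultures with and without tryptophan.

7. **Run the lineage analysis on the new scores.** They describe every strain under the same conditions.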